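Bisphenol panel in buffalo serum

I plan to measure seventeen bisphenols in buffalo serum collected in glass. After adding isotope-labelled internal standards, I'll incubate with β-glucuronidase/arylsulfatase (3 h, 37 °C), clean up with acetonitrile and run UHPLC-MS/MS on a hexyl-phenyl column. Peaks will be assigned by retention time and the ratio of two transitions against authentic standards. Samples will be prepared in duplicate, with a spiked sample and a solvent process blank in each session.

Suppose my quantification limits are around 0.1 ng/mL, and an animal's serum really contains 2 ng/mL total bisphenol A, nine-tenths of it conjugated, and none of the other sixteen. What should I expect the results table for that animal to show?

Let's imagine the table is wrong although every control passed. Which step went unwatched? If our spike and internal standards are free bisphenols, they recover well even with dead enzyme, and we would report 0.2 ng/mL instead of 2. But to lose even a fifth of the total, we would need over a fifth of the conjugate to survive. Bisphenol A glucuronide, normally the main conjugate, is readily cleaved, so three hours with adequate, properly buffered enzyme should suffice. Slower sulfate cleavage might cost us a little, and a one-off conjugate spike would check that.

Our solvent blank also can't see natural serum components posing as bisphenols. However, an impostor would have to match the retention time, both transitions and their ratio, which is unlikely. Co-eluting material is more likely to suppress ionisation, which the labelled standard corrects.

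Could we be adding real bisphenol A? Glass collection limits that, and the process blank reveals reagent contamination, provided it receives the enzyme too.

So we should expect bisphenol A at about 2 ng/mL in both duplicates, roughly 1.6 to 2.4 with ordinary analytical error, and the other sixteen below their quantification limits. That figure is total bisphenol A, so the table won't show that nine-tenths was conjugated.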